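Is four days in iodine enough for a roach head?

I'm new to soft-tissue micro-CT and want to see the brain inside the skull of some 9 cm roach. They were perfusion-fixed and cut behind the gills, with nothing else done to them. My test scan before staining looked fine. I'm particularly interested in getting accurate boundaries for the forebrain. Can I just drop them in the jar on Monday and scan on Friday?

Four days is a sensible starting point, but get both lenses out first. They become extremely dense in iodine and cause beam hardening, which can lay streaks and false shadows over the very forebrain you want. An unstained test gives no warning, and calibrating to air and water won't rescue the image.

Keep the head wet, make a little slit at the rim of each cornea, and snip the ligament and muscle holding the lens. Remove it without pulling, and leave the eye cup where it is so that you don't disturb the optic nerve.

You needn't open the skull. Use 50 mL per head of 1% iodine plus 2% potassium iodide (w/v) in water, stir at room temperature, and swap it daily.

Scan your first head at each swap with identical settings. It's ready when the slowest region you need has clean edges, high contrast and a grey-value interquartile range that is easing. Look around the orbits too, since the lens advice rests on limited observations and the error hasn't been quantified.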